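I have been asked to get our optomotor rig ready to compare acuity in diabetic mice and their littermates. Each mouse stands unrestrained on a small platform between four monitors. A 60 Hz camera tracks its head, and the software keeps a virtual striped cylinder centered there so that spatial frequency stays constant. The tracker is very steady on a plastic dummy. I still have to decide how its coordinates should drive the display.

I must make the cylinder follow slowly, however clean the tracking is. A quick shift expands the stripes on one side, which can startle the mouse like an approaching object. Its jerk then shifts the cylinder again, sustaining a loop. I will center on the mean of the last 40 head positions, about 0.7 seconds, leaving rotation unfiltered. That window rests on limited experience, and my dummy cannot flinch. So I will log head and center positions with live mice, lengthen the window until the back-and-forth bouts stop, and fix it for both groups.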